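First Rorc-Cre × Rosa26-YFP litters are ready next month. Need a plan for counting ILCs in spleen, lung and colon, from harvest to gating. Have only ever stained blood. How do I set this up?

Start with a practice run on two spare mice, using one surface panel and counting beads. The main trap is that Rorc-Cre labels essentially all αβ T cells and former ILC3s, so YFP alone doesn't identify ILC3s. T cells with little surface CD3 and TCR can slip through the usual exclusion and inflate YFP+ counts severalfold, so also exclude CD5, which stays high on them.

1. Genotype the litters and check blood for YFP, which also reveals unwanted germline recombination. Use sex-matched mice at 8 to 12 weeks, with a Cre-negative control.
2. Perfuse the lungs with 10 ml PBS through the right ventricle, then collect and weigh the organs in cold medium.
3. Mash the spleen through a 70 µm strainer and lyse the red cells.
4. Mince the lung and shake for 30 to 45 minutes at 37°C in RPMI with 1 mg/ml collagenase D and 0.1 mg/ml DNase I. Strain and lyse.
5. Open and wash the colon, then shake twice for 15 minutes at 37°C in calcium-free HBSS with 5 mM EDTA. Rinse well, since EDTA inhibits collagenase, then mince and digest as for lung. Use 40/80% Percoll only if debris is troublesome, as it loses cells.
6. Apply fixable viability dye and Fc block, then stain 2 to 5 million cells for 30 minutes on ice. Use CD45, CD127, CD90.2, NK1.1, NKp46, KLRG1 (ST2 for lung), CD5 (ideally in its own channel), a T cell channel (CD3, TCRβ, TCRγδ) and a dump (CD19, CD11b, Gr-1, Ter119). Leave FITC free for YFP.
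7. Gate live CD45+ singlets, exclude T cells and dump, and take CD127+ CD90+ cells. ILC2s are KLRG1+ or ST2+, and ILC1s are NK1.1+ NKp46+ YFP-negative. Plot CD5 on the YFP+ remainder and count only the negative cells as ILC3 lineage. The CD5+ share varies, so gate it in every sample and show the plot with your results.
8. Add beads just before acquisition. Cells per organ equals cell events divided by bead events, multiplied by beads added, divided by the fraction of organ stained.

Bring CD127 and CD5 fluorescence-minus-one controls for each tissue and unstained YFP+ splenocytes for compensation. The sample's own T cells show where CD5+ cells sit. To distinguish current from former ILC3s, add RORγt staining, prefixing in 2% formaldehyde for about 15 minutes because transcription factor buffers otherwise wash out YFP.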